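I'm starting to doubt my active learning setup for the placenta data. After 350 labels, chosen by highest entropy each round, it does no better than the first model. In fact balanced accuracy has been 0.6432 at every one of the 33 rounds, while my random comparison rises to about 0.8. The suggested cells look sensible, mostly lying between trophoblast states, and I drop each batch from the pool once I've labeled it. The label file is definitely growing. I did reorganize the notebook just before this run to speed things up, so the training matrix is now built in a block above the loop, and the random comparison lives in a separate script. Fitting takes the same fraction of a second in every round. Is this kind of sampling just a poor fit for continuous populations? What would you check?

Your model is almost certainly refitting on the original labels every round. The training matrix is now built above the loop, so new labels reach the file but never the fit. Poor sampling would still make the score fluctuate, and dropping labeled cells from the pool explains why you keep getting fresh suggestions.

1. Print the training matrix shape and label count just before each fit. If they stay constant, you've confirmed it.
2. Move the label loading and training subset inside the loop, matching by barcode. Normalization and PCA can stay outside for speed.
3. Restart the kernel, run two rounds, and assert that the row count grows by the batch size.
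4. If it grows but the score stays frozen, check that evaluation uses the newly fitted model and fresh predictions.

Your 350 labels are still usable, so fit on them all now. They were all chosen by the first model, though, so a fair comparison with random sampling needs a new run with the same starting labels, test cells and evaluation code.

This run can't tell you whether entropy sampling suits continuous populations. If it still lags after the fix, it may be concentrating on inherently ambiguous trophoblast intermediates. In that case, pick about a third of each batch randomly across clusters, or merge states you can't label consistently. Keep the entropy picks at the top of the ranking, since backing off to around the 75th percentile can do worse than random.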